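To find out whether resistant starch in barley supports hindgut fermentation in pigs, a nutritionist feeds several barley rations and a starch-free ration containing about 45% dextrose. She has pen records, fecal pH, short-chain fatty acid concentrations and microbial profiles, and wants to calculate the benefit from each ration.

Feces reflect both fermentation and gut health. Unabsorbed sugar attracts water, and diarrhea can bring higher pH, fewer fatty acids and different microbes. Thus, barley minus control equals the starch effect plus any difference due to sickness. Removing that second term requires healthy animals on both sides. Examine stool consistency first, report diarrhea, and compare only tolerated rations, whose differences may be slight even with fourfold changes in resistant starch. This caution comes from dogs, where the mechanism is inferred and evidence is mixed, so check it against the pen records.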